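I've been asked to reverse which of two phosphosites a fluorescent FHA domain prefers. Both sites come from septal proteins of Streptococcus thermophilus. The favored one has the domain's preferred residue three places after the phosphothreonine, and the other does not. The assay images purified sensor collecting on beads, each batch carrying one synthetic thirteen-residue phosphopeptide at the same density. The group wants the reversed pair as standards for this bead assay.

The key step is to exchange the +3 residues, so I'll order both edited peptides with everything else unchanged.

I would hesitate if the sensor had to choose between whole proteins in cells. There it can touch a second surface away from the phosphosite, or follow whichever protein offers the most accessible phosphothreonine, and a motif swap may neither release one target nor capture another. Here the targets are short synthetic peptides at equal density. There is no distant surface to touch, the phosphate is installed during synthesis, and no phosphatase is present to remove it. Local sequence is what differs, so editing it is the right approach.

First, I'll order the two parents alongside the edited pair, plus unphosphorylated versions, all with the same linker and attachment tag. I'll check the supplier's purity and mass data on arrival.

Second, I'll load each onto beads using our existing protocol, at the usual density, and keep some blank beads for background.

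Third, I'll incubate each batch with a dilution series of sensor in the same buffer, waiting until the signal stops changing. The series matters because saturating sensor can make a weak site look as good as a strong one.

Fourth, I'll image at fixed exposure, subtract the blank signal, and plot bead intensity against sensor concentration, repeating with independently loaded beads. The unphosphorylated controls should stay near background.

Finally, I'll compare the curves below saturation. Success means that the formerly weak peptide now recruits more sensor than the edited version of the formerly strong one. If the reversal is only partial, neighboring residues probably contribute, and I'll exchange positions −2 to +3 next. Once the order is reversed, I can hand over the pair as bead standards.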